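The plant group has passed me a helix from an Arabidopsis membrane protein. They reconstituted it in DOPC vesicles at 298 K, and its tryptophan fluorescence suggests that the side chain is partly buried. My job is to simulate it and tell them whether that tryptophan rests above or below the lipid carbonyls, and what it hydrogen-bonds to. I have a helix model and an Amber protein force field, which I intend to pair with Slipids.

My answer can only be as good as the carbonyl positions. Ordinarily I would take the 2020 parameters for their improved headgroup and glycerol order, confirm the area and proceed. In POPC, though, they keep the same area while multiplying the sn-1 order error by about four and erasing the depth difference between the esters. That makes the original my starting choice. The evidence is thin even for POPC and may not carry over to DOPC, so I need my own controls.

First, I'll build a peptide-free bilayer for each version. Both get Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

Next comes order. With θ as the angle a C–H bond makes with the normal, each hydrogen has S = ⟨3cos²θ − 1⟩/2. I'll gather DOPC NMR values, note any gaps, and keep separate mean absolute errors for sn-1, sn-2 and the headgroup with glycerol. Lumping them would let one region's improvement cover another's decline.

I also mustn't let my script average the hydrogens on each carbon. A difference above 0.02 at sn-1 C2 or C3 is the false splitting I am looking for. Correct splitting at glycerol g1 wouldn't excuse it, and I expect some trouble at the top of sn-2 either way.

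Then I'll test the landmarks directly, using each ester's density profile and mean distance from the midplane. On structural grounds sn-1 should be deeper, so |z(sn-2)| − |z(sn-1)| should be positive beyond the uncertainty from block averaging. If the esters coincide, I'll distrust the backbone. I'll look at the terminal methyls too, although POPC's deeper sn-1 end needn't apply to these chains.

After that, I'll compare two thicknesses with experiment interpolated to 298 K: head-to-head, and Luzzati, taken between the half-bulk water density points.

Finally, I'll keep the version that does best around the esters and upper chains. If it is the original, I'll warn the group that glycerol contacts are doubtful. Before saying that the tryptophan prefers either chain, I'll run the helix in both.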